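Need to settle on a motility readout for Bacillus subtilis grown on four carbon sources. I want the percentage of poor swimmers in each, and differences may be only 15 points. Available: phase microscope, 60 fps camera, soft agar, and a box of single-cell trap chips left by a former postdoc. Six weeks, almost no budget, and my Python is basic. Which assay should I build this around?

Build it around tracking freely swimming cells with your phase microscope. That gives each cell a speed, so you can count poor swimmers directly. Soft agar mixes motility with growth and chemotaxis, both affected by carbon source. In tight traps, good swimmers can jam against a wall or pass through long slow spells, so one score per cell can overcount poor swimmers.

Make chambers about 100 µm deep from double-sided tape and BSA-coated glass. Harvest at matched exponential phase, dilute to an OD600 of about 0.02 to 0.05 in each culture's own warm medium, and film at mid-depth with a 10x or 20x objective. Take ten-second clips at 30 to 60 fps within a few minutes, because B. subtilis is sensitive to oxygen depletion. Fiji's free TrackMate plugin needs no Python.

Set your cutoff in a pilot, using fixed cells to establish the nonmotile baseline, and then keep it constant. Count chains separately, since chaining may vary with carbon source. Fast cells leave focus sooner and generate more tracks, so calculate the percentage among cells present in sampled frames.

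Aim for 300 cells per culture on five or six independent days, running all four conditions daily and treating cultures as your replicates. Allow two weeks for setup, three for collection and one for analysis. If tracking proves troublesome, score swimmers by eye in blinded clips.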